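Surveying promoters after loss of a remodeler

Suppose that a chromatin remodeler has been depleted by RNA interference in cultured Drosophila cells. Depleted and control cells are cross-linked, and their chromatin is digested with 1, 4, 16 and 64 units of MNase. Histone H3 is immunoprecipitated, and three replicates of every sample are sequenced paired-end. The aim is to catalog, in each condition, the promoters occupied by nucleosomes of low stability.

The most informative material is the short DNA from the 1-unit digest. Fragile nucleosomes have already been cut internally at this dose, so searching for a full-length peak that later vanishes overlooks them. Their fragments may make up just a few percent of the library, which also hides them in total coverage. Analyze each condition as follows.

1. **Divide by length.** Disable software defaults that reject short fragments. Form a sub-nucleosomal class (below 140 bp) and a mononucleosomal class (140–200 bp). Histograms should place the division just under the mononucleosome peak.
2. **Normalize after dividing.** Combine concordant replicates, never doses. Express every class at every dose in counts per million (CPM) of that class. This keeps abundant intact particles from setting the scale.
3. **Locate particles.** Take candidates from the 1-unit sub-nucleosomal profile. Map ordinary nucleosomes using mononucleosomal fragments from all doses together.
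4. **Remove breakdown products.** Reject candidates with under five fragments. Reject those overlapping an ordinary nucleosome unless their sub-nucleosomal CPM at 1 unit is at least fourfold their mononucleosomal CPM.
5. **Measure fading.** Fit log2(sub-nucleosomal CPM + p) against log2(units), where p is the median of the sample medians. Subtract a LOESS fit of slope on GC content (span 0.1) to obtain the score.
6. **Set the cutoff.** Graph score against rank, rescaling both from zero to one. Starting at the negative end, accept positions until the smoothed gradient first drops below one. A promoter qualifies if one lies within 200 bp upstream of its transcription start.

At qualifying promoters, verify that a 1-unit short-fragment peak fills the mononucleosomal trough and that 64-unit short fragments reproduce the ordinary array.

Both conditions should exceed 240 fragments per nucleosome overall and 1.3 for 1-unit short fragments, calculated as count × 170 bp / mappable genome size. A shallower library can mimic particle loss. The resulting catalogs describe population averages and establish neither absolute occupancy nor particle structure.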